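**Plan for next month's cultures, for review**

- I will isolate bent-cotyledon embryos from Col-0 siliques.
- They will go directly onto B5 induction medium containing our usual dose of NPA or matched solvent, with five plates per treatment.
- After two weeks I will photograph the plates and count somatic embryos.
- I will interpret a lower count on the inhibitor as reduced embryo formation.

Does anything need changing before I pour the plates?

Counts like these arise in two stages: an explant has to stay alive, and it then has to form embryos. A treatment that stops the first can therefore look as though it specifically stops the second. This happens with the auxin biosynthesis inhibitor yucasin, on which these embryos all die if plated straight after dissection. They survive well enough to assay when they have a day without it first.

Your plates contain NPA, the auxin transport inhibitor, and these embryos tolerate it from the moment of dissection. Direct plating is the right approach. A drug-free first day would add a transfer and leave the beginning of induction untreated, with nothing gained in return.

The matched solvent plates provide the comparison you need. Note the condition of the explants when you photograph them, as you would for any culture, and read fewer embryos on growing tissue as reduced embryo formation. Pour the plates and run the plan as written.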